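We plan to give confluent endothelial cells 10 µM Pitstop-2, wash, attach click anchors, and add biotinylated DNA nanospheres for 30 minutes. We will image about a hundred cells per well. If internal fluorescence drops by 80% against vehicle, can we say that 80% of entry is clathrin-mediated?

You would be equating a reagent's whole effect with its intended one. Any side action pushing the same way then swells the estimate. Channel researchers face this when linking two cysteines with peroxide: it can also cut current through an unpaired cysteine, possibly by irreversible oxidation, making the link seem more potent.

Your spheres must stick before entering, so any loss of sticking would be counted as clathrin's work, and 80% could be too high.

That loss does occur in these cells. Endocytosis inhibitor pretreatment reduces surface binding as well as uptake, even with synthetic anchors, though the reason is unknown. Anticipate both decreases. Fix, saturate surface biotin with one streptavidin colour, then permeabilise and use another. Calculate treated over vehicle for each. Comparable ratios mean that attachment might explain your result. A much lower internal ratio supports impaired entry, without giving an exact percentage for clathrin.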